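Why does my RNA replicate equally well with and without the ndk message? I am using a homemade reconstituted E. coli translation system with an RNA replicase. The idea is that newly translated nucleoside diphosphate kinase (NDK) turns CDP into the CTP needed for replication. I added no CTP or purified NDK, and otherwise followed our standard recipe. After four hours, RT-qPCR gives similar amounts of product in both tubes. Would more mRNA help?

Take trigger factor out of your recipe. Its preparations can hold high host NDK activity even after purification that cleans other proteins, and translation does not require it. If your product does, use a batch proven clean. More mRNA will not remove background: at micromolar component concentrations, a 0.1% impurity already supplies nanomolar NDK. Then work through the rest.

1. Test every component before and after cleaning. Incubate it at twice its working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Run a control without CTP, because myokinase makes ATP from ADP alone.

2. Run each remaining tagged protein over two successive affinity columns. Start with high salt and nonionic detergent in the wash, and adjust according to the assay.

3. Make a base buffer of 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute the ribosomes twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in base buffer with 30 mM KCl. Repeat the wash. Finish with three rounds of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

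4. Assay the assembled mixture beside a blank and 1.6 and 16 nM NDK. Then confirm that replication responds to NDK mRNA.

5. Check translation yield, which may drop. Replication can work with too little protein to quantify on a gel, so keep some old mix for expression checks.

This advice comes from one laboratory's preparations. Whether creatine kinase and myokinase must also go is unsettled, so measure background CTP formation with and without each.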